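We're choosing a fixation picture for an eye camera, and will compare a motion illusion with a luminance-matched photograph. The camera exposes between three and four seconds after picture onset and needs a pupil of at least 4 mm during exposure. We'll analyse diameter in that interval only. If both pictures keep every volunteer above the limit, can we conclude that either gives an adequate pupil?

Reading a response late can hide an early change that has since recovered. Illusions can indeed constrict the pupil briefly within the first second, so your window could make two different responses look alike. That would matter if you were claiming that the pictures affect the pupil identically.

Your question, though, is whether the opening is wide enough while the camera exposes, and you are measuring exactly that period. An earlier dip cannot obstruct a later exposure, and any remnant of it is already in your reading.

So yes, either picture would be adequate for people like your volunteers under that lighting. Keep the window, and compare each trial's minimum diameter with 4 mm.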